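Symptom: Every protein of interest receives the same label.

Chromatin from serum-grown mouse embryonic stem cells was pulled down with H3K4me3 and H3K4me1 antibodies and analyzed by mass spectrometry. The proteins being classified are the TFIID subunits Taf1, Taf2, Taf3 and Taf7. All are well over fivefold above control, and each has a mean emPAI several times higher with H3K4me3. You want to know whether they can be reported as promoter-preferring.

A pulldown reflects the marks on all the fragments a protein occupies. That causes trouble for Polycomb proteins, which extend around repressed promoters carrying little of either mark. Their scores nearly tie, PRC2 drifts into false enhancer calls, and they need flagging by identity.

Your proteins belong to TFIID, which concentrates at active promoters rich in H3K4me3, so that cause is absent. Their wide margins fit this. Use the higher score as usual, report all four as promoter-preferring, and list their H3K4me3/H3K4me1 ratios. No correction is needed.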